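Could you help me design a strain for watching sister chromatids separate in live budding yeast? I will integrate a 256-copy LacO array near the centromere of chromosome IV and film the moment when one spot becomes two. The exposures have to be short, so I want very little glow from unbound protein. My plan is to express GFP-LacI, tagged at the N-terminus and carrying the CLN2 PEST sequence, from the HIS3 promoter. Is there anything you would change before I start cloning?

Leave out the PEST degron and replace the HIS3 promoter with the weak REV1 promoter. In budding yeast, the degron does cut the glow about tenfold, but your fusion would give barely visible spots. They are about 15-fold dimmer than those from weakly expressed, degron-free GFP-LacI, even though the two backgrounds are about equally low. Short exposures need bright spots as well as a dark nucleus, and making less of a stable protein gives you both. Keep the array as designed, and film sister separation with stable GFP-LacI driven by REV1.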